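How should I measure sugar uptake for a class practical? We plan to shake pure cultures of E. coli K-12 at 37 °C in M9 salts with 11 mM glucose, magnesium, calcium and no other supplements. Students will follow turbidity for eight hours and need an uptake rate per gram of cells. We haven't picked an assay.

Best answer: You will be inferring uptake from loss, so ask whether anything else feeds into that total. It is the trouble with counting all the iron in an acid-etched nanoparticle fluid as particles, when some has dissolved. In Burkholderia, even with no glucose dehydrogenase annotated, glucose can become gluconate that lingers outside the cells, so consumption has to come from the two together.

That requires a working oxidizing enzyme. K-12's periplasmic glucose dehydrogenase is inactive without the cofactor PQQ, which the strain doesn't make and your medium doesn't supply. This is established biochemistry, and doesn't depend on a gap in an annotation.

An ordinary enzymatic glucose kit will do. Filter samples during exponential growth, plot glucose against dry biomass estimated from turbidity, and multiply the magnitude of the slope by the specific growth rate.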